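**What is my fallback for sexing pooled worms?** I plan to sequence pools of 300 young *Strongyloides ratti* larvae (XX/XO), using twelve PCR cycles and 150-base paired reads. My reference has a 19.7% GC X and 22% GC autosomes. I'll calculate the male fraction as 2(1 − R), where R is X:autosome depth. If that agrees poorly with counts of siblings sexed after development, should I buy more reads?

**Best answer.** Consider what happens between the worms and the reads. You copy a mixture, then assume that its proportions have survived. Any step that recovers some sequences better than others changes those proportions, and further sampling only measures the altered mixture more precisely. People cloning very strong promoters meet this when most variants never yield colonies. Picking more colonies cannot bring them back.

Your vulnerable sequence is the X, and your formula credits every missing X read to males. Amplified libraries from XX larvae can give R near 0.68, probably because of that two-point GC difference. You would report 64% males in a sample containing none. Not every lab finds the same thing, so test your own protocol.

Spend the money on replicate libraries of infective larvae, which are all XX. Keep the twelve cycles, and match the pools' DNA input, polymerase, platform and filters. Their ratio is your baseline, b, and the male fraction becomes 2(1 − R/b). If b were 0.68, a pool at 0.51 would be half male. Take your uncertainty from those replicates, because a 5% error in b can move the answer by ten percentage points.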